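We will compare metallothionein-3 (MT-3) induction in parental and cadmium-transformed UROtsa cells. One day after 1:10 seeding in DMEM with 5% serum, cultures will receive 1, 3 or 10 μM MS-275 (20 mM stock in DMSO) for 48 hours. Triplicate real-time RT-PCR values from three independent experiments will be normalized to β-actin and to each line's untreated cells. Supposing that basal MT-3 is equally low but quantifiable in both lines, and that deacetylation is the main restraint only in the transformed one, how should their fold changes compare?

The signal begins at the MT-3 promoter. MS-275 inhibits class I histone deacetylases, so where deacetylation is the main restraint, transcription should rise substantially. Where another restraint dominates, added acetylation should release less. The resulting mRNA is either degraded or present at harvest, and nothing given suggests that its stability differs greatly between the lines. Its translation, and any metal binding by the protein, lie outside this measurement.

The solvent could contribute, because the reference cells are untreated and DMSO can alter gene expression. However, dilution from 20 mM gives only 0.005%, 0.015% and 0.05% DMSO. Appreciable effects on chromatin and differentiation generally need something nearer 1%. To change the comparison, these traces would have to induce MT-3 strongly and preferentially in one line, which is unlikely.

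At harvest, RNA in detached cells leaves with the medium, so any toxicity at 10 μM restricts the reading to survivors. Losses during extraction and reverse transcription then affect MT-3 and β-actin in roughly constant proportions and largely cancel. The remaining concern is that the drug could change β-actin itself. A shift common to both lines would leave their ranking intact, while a differential shift of one cycle would distort the comparison about twofold. That could blur a marginal difference, but is unlikely to erase the release of a strongly repressed gene, and it would show in raw Ct values at equal RNA input. Finally, each result is divided by its own baseline. Since these are equal and quantifiable, neither line gains an artificial advantage from a smaller denominator.

The cadmium-transformed cells should therefore show the larger fold increase in MT-3 mRNA, probably rising with dose and possibly levelling off by 10 μM. Parental cells should respond less, although some induction would be unsurprising.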